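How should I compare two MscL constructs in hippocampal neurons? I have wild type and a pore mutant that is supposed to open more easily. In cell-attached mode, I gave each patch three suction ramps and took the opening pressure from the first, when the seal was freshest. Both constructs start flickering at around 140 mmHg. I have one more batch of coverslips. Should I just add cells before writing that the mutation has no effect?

Add ramps first. Early flickers are often partial responses, whose thresholds barely distinguish variants, probably because the cytoskeleton resists stretch. Repetition often brings out full responses, which are larger, quieter and shut sharply on release. A sensitive mutant's threshold may then roughly halve.

Try about ten ramps to 150 mmHg, allowing recovery between them. Sort sweeps by shape, blind to construct and pressure, and compare each cell's mean full threshold. Report partial thresholds and unconverted patches separately. The evidence is thin, so plot threshold against ramp number to check that yours settle.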